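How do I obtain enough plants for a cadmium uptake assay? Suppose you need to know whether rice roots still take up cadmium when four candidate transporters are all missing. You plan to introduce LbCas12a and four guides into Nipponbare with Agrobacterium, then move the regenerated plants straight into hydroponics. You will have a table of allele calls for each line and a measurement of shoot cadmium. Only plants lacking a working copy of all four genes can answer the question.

Each row of allele calls records what the nuclease did with guides transcribed and processed in that line's cells. The layout of the guide cassette therefore strongly affects how many rows are usable. A compact array seems sufficient because Cas12a can process it, yet one with ribozymes only at the two ends can edit poorly, even under its own strong Pol II promoter. Any uptake might then come from a transporter you meant to remove.

1. Fix the layout first. Drive the guides from their own Pol II promoter, such as maize ubiquitin, and flank every crRNA with hammerhead and HDV ribozymes. Join the units by Golden Gate assembly. Expect nearly complete biallelic editing at four targets. The advantage is known for japonica callus cultured at 32 °C and isn't established for cooler conditions.

2. Check that the larger construct fits. If it doesn't, place nuclease and guides on one transcript, where a plain array ending in an extra direct repeat does about as well as ribozyme versions. Budget for far fewer assay plants, since at most about half of lines will be edited at all four sites, including monoallelic edits. Don't run the whole array from one U6 promoter, which edits poorly in rice.

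3. Test the choice locally, because laboratories report different outcomes. Put identical spacers into the compact array and the individually flanked cassette, and transform them side by side. Raise 30–60 independent lines each, as a handful can mislead.

4. Genotype all four sites, confirm by sequencing, and divide the lines biallelic everywhere by the lines tested.

5. If both fractions are low, try each guide alone and check the nuclease and temperature before setting up hydroponics.

6. Otherwise, produce your assay plants with the flanked cassette if it is clearly ahead, or with the array if that equals or exceeds it.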